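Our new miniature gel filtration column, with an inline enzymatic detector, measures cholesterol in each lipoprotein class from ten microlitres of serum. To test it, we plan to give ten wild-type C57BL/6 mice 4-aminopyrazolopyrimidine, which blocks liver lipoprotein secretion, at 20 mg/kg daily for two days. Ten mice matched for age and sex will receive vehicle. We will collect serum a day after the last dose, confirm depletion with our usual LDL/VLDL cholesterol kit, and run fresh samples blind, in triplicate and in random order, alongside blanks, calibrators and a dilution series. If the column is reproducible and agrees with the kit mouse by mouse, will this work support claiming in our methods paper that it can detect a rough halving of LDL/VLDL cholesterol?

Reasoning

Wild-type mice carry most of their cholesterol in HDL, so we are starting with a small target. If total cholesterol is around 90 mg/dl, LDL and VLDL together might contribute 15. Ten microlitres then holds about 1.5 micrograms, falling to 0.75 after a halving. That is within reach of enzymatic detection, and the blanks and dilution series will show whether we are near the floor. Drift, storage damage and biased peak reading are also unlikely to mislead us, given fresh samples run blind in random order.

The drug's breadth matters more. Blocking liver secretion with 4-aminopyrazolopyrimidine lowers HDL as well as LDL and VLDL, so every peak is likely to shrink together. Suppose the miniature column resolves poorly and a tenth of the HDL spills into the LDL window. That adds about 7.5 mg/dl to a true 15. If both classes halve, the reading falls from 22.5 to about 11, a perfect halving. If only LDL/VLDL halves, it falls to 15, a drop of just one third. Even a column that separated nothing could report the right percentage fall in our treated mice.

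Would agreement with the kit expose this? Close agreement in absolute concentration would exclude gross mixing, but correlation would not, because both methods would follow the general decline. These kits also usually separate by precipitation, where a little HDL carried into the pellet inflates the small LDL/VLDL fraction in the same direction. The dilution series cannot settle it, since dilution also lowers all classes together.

The condition we were given, though, is agreement mouse by mouse, and the calibrators let us judge that in absolute concentrations. A column that separated nothing would read about 90 mg/dl where the kit read 15. Even a tenth of the HDL spilling over would put it 50% too high. For the kit to conceal that, precipitation and size separation would have to misassign nearly the same amount in twenty different sera, which is unlikely. We will also have every chromatogram, where an HDL peak running into the LDL window would be visible.

The drug only has to supply serum with less LDL/VLDL cholesterol. That is the quantity the kit measures and the claim names, so whatever else treatment does to the particles does not undermine the comparison. With variation between mice of around 25%, ten per group puts a halving more than four standard errors from zero.

Yes, we should go ahead as planned, reporting agreement as differences in concentration. If the column is reproducible and matches the kit, we can make the claim with high confidence.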